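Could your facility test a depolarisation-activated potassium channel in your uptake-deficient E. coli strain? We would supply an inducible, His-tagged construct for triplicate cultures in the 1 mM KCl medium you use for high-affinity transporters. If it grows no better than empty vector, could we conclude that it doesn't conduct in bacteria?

No, because that pass mark was set for highly efficient proteins. A modest performer can fall below such a mark and register nothing, much as antibody stains validated on protein-rich tumour cells miss cells carrying less of the target. We suspect your channel could likewise work without producing growth, and be wrongly abandoned.

In uptake-deficient yeast, full-length hERG can rescue at about 5–10 mM KCl but not at 1 mM, probably because the negative membrane potential keeps it mostly shut. Laboratories disagree, and bacteria need their own check.

Please request channel and empty-vector cultures at 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM. We will find where empty vector starts growing, then look for reproducible rescue just beneath that concentration.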